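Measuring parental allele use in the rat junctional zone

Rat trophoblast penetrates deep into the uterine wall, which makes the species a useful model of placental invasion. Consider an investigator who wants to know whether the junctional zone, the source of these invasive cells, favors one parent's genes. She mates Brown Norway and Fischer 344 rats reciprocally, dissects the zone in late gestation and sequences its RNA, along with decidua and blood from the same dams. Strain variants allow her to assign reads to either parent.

Some of her reads come from the dam's own cells, which supply only maternal alleles in either cross. When they contribute a fraction f of a biallelic gene's transcripts, its maternal share is (1 + f)/2.

The usual remedy treats these cells as average decidua. However, the cells that follow the dissection belong to a narrow, specialized layer touching trophoblast, and their transcripts are diluted in a whole decidual sample. With 5% contamination, a transcript twelve times as abundant in the adhering cells as in the whole sample has f = 0.6 and reads 80% maternal. It may show no enrichment in decidua or blood, and it stays biased after ordinary genes have been restored to balance.

The analysis therefore has four screening steps and two deciding steps.

1. For each autosomal gene, subtract the Brown Norway share when paternally inherited from its share when maternally inherited.
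2. Divide matched decidual expression by junctional zone expression to obtain r. Fit bias ≈ c × r to presumed biallelic genes, where c is contamination, and deduct c × r throughout.
3. Demand a significant, replicated absolute bias of 0.4 or more. Discard genes with r over 3 and new candidates enriched in blood. Retest new maternal candidates with the largest c and a threshold such as 0.7.
4. Use established imprinted genes as a benchmark. Be suspicious if new calls are nearly all maternal and far from parent-specific methylation, although methylation-independent imprinting exists.
5. Map the transcripts in situ. Expression in the bordering maternal layer makes the bulk ratio unreadable, regardless of any trophoblast expression.
6. Measure the alleles in cultured trophoblast or genotyped fetal cells, or transfer embryos to genetically distinguishable dams.

Until the last step is complete, exclude these maternal candidates from imprinting analyses and describe their trophoblast allele use as unknown. A maternal source can explain the bias, but it does not disprove imprinting.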